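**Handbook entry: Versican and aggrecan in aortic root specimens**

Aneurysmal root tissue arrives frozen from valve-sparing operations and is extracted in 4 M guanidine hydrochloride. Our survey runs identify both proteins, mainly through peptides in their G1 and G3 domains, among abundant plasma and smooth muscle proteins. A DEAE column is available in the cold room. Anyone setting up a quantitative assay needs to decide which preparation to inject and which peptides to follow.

Most people first try the high-salt DEAE peak for everything. Expect this to weaken G1 signals, because cleaved G1 lacks glycosaminoglycans and leaves the column early. The roughly threefold overall proteoglycan enrichment does not extend to that domain.

1. Dialyse into 150 mM NaCl buffer, pH 7.5, and set some aside. Only this aliquot represents all extractable G1.
2. Save the flow-through and both peaks, near 250–600 and 650–900 mM, so that fragments remain traceable. Place the cuts by absorbance at 280 nm and dimethylmethylene blue.
3. Deglycosylate, trypsinise and load samples identically, so that intensities are comparable.
4. Map log2(late peak/extract) in 50-residue bins, since protein totals can conceal G1 falling while G3 rises.
5. **Quantify total G1 from the unfractionated aliquot.** For chain-bearing forms, try G3 alongside G1 in the late peak. Report each separately, because G3 also occurs on fragments.
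6. Blot the fractions. Early versikine with late decorin and large versican shows that the column worked.

These expectations rest on few patients, and the G3 gain is uncertain, so pilot your chosen peptides.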